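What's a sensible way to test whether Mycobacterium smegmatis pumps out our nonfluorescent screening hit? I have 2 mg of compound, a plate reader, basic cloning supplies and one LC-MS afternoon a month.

I'd compare MICs in wild type and efflux mutants, then confirm by LC-MS.

1. Make a 10 mM DMSO stock and run resazurin MICs in 100 µL volumes, with and without verapamil or reserpine at a quarter of their MICs. Include ethidium bromide as a control. A fourfold drop is suggestive.
2. Request an lfrA knockout and its parent, or overexpress candidates such as lfrA or mmpS5-mmpL5 from pMV261.
3. Expose triplicate cultures of each strain to 10 µM compound for 30 minutes, with and without 50 µM CCCP. Spin through silicone oil, extract and freeze for your LC-MS afternoon, including cell-free blanks. A negative CCCP result doesn't exclude proton-driven pumps, even if ethidium responds, since substrates may differ in sensitivity.

Inhibitors also disturb membranes, so the strongest evidence is a knockout whose extra accumulation is reversed by the active pump but not an inactive version. Paraformaldehyde fixation stops pumping, so a difference from the parent that survives it suggests altered permeability. If nothing shifts, select resistant mutants on small plates and sequence them, looking for pump regulator mutations.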